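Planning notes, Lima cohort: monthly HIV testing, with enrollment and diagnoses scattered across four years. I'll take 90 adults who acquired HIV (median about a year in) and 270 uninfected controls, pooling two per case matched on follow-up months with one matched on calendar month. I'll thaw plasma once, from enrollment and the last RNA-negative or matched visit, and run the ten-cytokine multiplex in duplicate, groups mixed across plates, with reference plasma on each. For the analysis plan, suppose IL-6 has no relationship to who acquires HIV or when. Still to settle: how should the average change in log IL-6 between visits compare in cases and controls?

Taking each person's change in log IL-6 removes their stable baseline, leaving short-term fluctuation, assay noise and any systematic effect of time. Mixing groups across plates and thawing everything once keeps handling from favouring either group.

Could the two kinds of matching create a difference? Controls matched on follow-up share the case's interval but may be sampled in another season, while those matched on calendar month share the season but may have a different interval. For season to matter, cases' visits would have to cluster at different times of year from controls' visits. With enrollment and diagnoses scattered across four years, influenza and holidays should fall on both groups about equally. Time in the study would matter only if IL-6 drifted substantially, and ageing by a year or so changes it very little compared with ordinary visit-to-visit variation. Two thirds of the controls share the interval anyway. Pooling them is reasonable.

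The average change should therefore be the same in cases and controls, apart from sampling error, and probably near zero in both. The expected case-minus-control difference is zero, equivalent to a ratio of geometric mean fold changes of 1.

I'll use conditional logistic regression on the change in log IL-6, keeping the matched sets intact. The expected odds ratio is about 1, with a 5% chance of a nominally significant result before correcting for ten cytokines.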